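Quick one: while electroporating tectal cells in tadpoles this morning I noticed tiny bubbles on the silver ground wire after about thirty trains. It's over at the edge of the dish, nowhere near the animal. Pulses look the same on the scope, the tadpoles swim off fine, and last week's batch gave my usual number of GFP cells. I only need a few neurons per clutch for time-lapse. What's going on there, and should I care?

That's ordinary electrolysis, and from what you describe you don't need to worry about it. Current travels as electrons in the wire and ions in the bath, so a chemical reaction has to carry it across the metal surface. On bare or thinly chlorided silver, some of that reaction splits water. The bubbles are most likely hydrogen, made whenever the wire is the negative electrode, and they take a while to grow big enough to see. Dissolved air can also collect on a wire as cool saline warms up.

The accompanying pH change is concentrated around the wire, and with buffered saline and the animal across the dish it shouldn't matter. Unchanged pulses, healthy tadpoles and your usual yield last week all say the setup is doing its job. As you only need a few neurons per clutch, I'd leave the settings alone.

For housekeeping, tap the bubbles off when you notice them, keep a centimetre or so of wire submerged, and change the bath every few animals. Rinse the wire in distilled water at the end of the day. If it looks shiny or patchy, rub it with fine abrasive paper, stand it in household bleach for 15 to 30 minutes until it is evenly dark, and rinse thoroughly. Keep any solder joint out of the saline, since it will corrode and leach metals. A silver/silver chloride pellet is a handy replacement if you get tired of rechloriding.

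I'd only look again if the current pulses shrink or become erratic, the tadpoles recover poorly, or labelling drops across several clutches. In that case, swap the pipette and refresh the ground first. Bubbles at the pipette tip would matter more, because they can interrupt the current and damage tissue, and would call for a fresh pipette and a lower voltage. Otherwise, carry on and screen this morning's animals as usual.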